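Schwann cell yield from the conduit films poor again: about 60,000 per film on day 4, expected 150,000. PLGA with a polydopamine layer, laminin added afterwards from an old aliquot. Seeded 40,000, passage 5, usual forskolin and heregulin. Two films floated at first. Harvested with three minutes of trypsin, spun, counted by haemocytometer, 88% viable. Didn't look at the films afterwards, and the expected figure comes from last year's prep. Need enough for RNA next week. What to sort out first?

I should check the harvest first. Schwann cells can grip polydopamine and laminin tightly, and three minutes of trypsin may have left many behind. The 88% viability only describes the ones that came off. If I still have the films, I'll stain them with crystal violet alongside a cell-free coated film. Otherwise I'll fix and DAPI-stain one film before trypsin and another afterwards. If plenty remain, I'll rinse with calcium-free PBS, give warm trypsin-EDTA about five minutes, pipette across the surface and pool two collections.

For the RNA, I can bypass that step by lysing directly on the film. I'll move each film to a clean well, add about 350 µl of guanidinium column lysis buffer and collect it promptly, avoiding phenol and chloroform on the PLGA. Even 60,000 cells should give a few hundred nanograms, enough for qPCR. I'll try one film now, since polydopamine may hold back some RNA, and plan to pool two or three per sample.

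If the films are sparse before harvest, poor attachment is next, from the old laminin or the floating. I'll use a fresh aliquot, thawed cold, at 10 to 20 µg/ml for two hours at 37°C, and keep it from drying. I'll also pre-wet the films, hold them down with sterile rings, and seed in a small volume for two hours before topping up. A count the next morning will show how many of the 40,000 stuck.

If they attach but don't multiply, I'll suspect the cells or the heregulin. A laminin-coated plastic well run alongside will tell me, because slow growth there too calls for fresh supplements and an earlier passage. Last year's 150,000 came from a different prep, so that well is the fairer benchmark.

With only a week, I'll set up now with fresh laminin, anchored films and a few spares, seeding 60,000 to 80,000 each if the comparison allows it.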